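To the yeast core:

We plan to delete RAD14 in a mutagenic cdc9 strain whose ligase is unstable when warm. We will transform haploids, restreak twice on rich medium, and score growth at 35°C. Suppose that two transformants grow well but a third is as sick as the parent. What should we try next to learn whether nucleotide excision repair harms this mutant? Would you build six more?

Reply:

Each new strain would pass through the same long period of handicapped growth before testing. During such periods, the least burdened cells gain ground. Something similar probably explains why edited mammalian cells dwindle after polyethylenimine transfection: they took up the most toxic reagent, and their neighbours overtake them.

Your faster cells would be those that have eased their ligase shortage, and your allele generates mutations that might do so. A majority vote among transformants could therefore blame excision repair wrongly.

Send us the three scored isolates, the parent and a wild type. A rescued strain may simply have its ligase back, and two independent isolates can both be like that. We would grow them at permissive temperature, give them three hours at 35°C, and immunoblot with a loading control. If the good growers retain ligase, withhold the pathway claim, and backcross before asserting a suppressor. If it stays low, try deleting RAD2 and adding back RAD14.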